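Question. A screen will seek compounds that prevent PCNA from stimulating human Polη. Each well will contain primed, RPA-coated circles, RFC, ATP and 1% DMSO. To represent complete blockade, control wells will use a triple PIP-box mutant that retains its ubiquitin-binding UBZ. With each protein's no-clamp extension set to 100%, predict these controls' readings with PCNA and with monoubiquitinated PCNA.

Model answer. The control removes an enzyme's attachment to an accessory factor, but leaves that factor on the substrate. This can expose a cost that the attachment normally overcomes. Here the factor is loaded PCNA, and the cost is probably reduced access to the primer end. Anyone expecting 100% would find the controls too low and might reject valid plates or good protein.

Both readings should be below 100%. Polη without PIP boxes is inhibited by either clamp, and its UBZ offers no partial rescue, since stimulation through that domain requires at least one box. The size of the decrease must be measured, particularly in a new assay format. Establish the control range using replicates of verified mutant, include no-clamp wells with enough signal to show a fall, and confirm loading on each plate by the stimulation of wild type.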